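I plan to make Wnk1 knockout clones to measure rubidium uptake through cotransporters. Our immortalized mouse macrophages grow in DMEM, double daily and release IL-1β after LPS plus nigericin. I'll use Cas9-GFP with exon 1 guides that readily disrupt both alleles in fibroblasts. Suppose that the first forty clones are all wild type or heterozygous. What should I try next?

Most people would blame the guides, but yours can already knock out both copies in another cell type. I would think instead about how much growing an edited cell must do before you examine it. When an alteration is costly, the cells that escaped it leave the descendants, and a successful procedure looks like a failed one. Yeast geneticists meet this when a library deletion strain tolerates a drug that kills a newly made equivalent, probably because repeated passage has favoured compensating mutants.

Your escapees would be cells with a working Wnk1 allele, and the IL-1β response suggests why. It shows that the NLRP3 inflammasome is intact. WNK1 restrains that pathway by restoring lost chloride and potassium, so nulls probably die by pyroptosis before forming colonies. That death hasn't been observed directly, but another forty clones could easily waste another month.

Change the parent line. Stable nulls appear to be selected against in inflammasome-competent immortalized macrophages, whereas about one clone in five is null in lines lacking NLRP3, ASC or caspase-1. Rubidium uptake doesn't require any of these, so obtain one such line, repeat the editing and screen 30–40 clones. Confirm loss by sequencing and immunoblot, and take your control clones from that same parent. Should you later need the inflammasome, expand floxed Wnk1 macrophages carrying CreERT2, give 4-hydroxytamoxifen for 48 hours, and assay promptly without cloning.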